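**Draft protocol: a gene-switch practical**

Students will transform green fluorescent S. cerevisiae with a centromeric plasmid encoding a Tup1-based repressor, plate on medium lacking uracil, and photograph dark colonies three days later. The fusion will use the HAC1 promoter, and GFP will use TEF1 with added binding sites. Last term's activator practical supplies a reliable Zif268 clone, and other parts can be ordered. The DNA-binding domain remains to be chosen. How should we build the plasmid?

**Comments**

The open choice decides where else in the genome the repressor will act. A brief recognition sequence has many accidental copies, and switching off their neighbours can be far more damaging than switching them on, since some neighbours may be essential.

Reusing Zif268 would offer Tup1 dozens of potential nine-base landing sites. Students would see apparently empty plates and assume they had botched the transformation.

Last term's success is no guide: Zif268–Tup1 colonies remain unpickable beyond a week, even from this promoter and plasmid, probably because of off-target silencing. TetR, with a 19-base operator, lets Tup1 repress while colonies grow normally. Proceed as follows.

1. Fuse TetR, a linker containing an SV40 nuclear localisation signal, and Tup1, in that order, behind HAC1.
2. Insert four tet operators into the TEF1 promoter, and confirm that this strain is still bright without repressor.
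3. Rehearse in the class strain, checking that colonies appear within three days, as with empty vector.
4. Confirm that the transformants are dark and that 50 µM tetracycline restores their fluorescence.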